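A hasty reader takes extra Acta2-stained cells in a poorly healing zebrafish heart for activated fibroblasts, the scar-forming cells that this protein marks in mammals. But these cells lack an independent fibroblast label, so the count credits the wrong population.

Likewise, stimulating fruit fly neurons through a "brain-specific" genetic switch can produce extra sleep and then less, as though the brain were compensating. The drop probably comes from nerve cord neurons that the switch also reaches. Both labels cover more than their reputations suggest.

**Exercise.**

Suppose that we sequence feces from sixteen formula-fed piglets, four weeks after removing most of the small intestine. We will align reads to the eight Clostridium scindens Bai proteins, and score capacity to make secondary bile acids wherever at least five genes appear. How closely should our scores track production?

**Solution.** The rule trusts identifying marks in an unfamiliar population. Any bystanders bearing those marks will be counted with the target. Gene matches correspond to the stain or switch, and bacteria with related enzymes to the unintended cells.

In human short bowel stool, baiA, baiB, baiCD, baiF and baiH can all appear with almost no secondary bile acids, probably because of such bacteria. Those five alone would pass our rule. We should therefore suspect too many positive piglets, although the human evidence is thin and may not transfer.

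Score provisionally on baiE, with baiG and baiI as support, since some producers lack one of them. Use diverse references, including pig gut carriers, because C. scindens alone gives unreliable negatives and looser thresholds can admit baiE-like genes from outside complete operons. Then measure fecal bile acids in a subset. If the suspicion holds, piglets with only the five common genes should have mostly primary bile acids.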